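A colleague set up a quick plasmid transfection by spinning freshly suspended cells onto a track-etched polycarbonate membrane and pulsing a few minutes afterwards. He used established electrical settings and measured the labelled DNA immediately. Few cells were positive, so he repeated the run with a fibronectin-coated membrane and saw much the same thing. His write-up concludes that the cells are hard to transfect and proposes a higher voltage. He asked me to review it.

The conclusion is premature, because both membranes may share one weakness. Being spun onto a pore does not mean being sealed to it. Good contact probably requires adhesion within those few minutes, and fibronectin's success with cells cultured for hours does not guarantee that. A higher voltage could add damage while leaving the contact poor.

What the attempt lacks is an alumina positive control. He should coat the same membrane stock with about 12 nm by atomic layer deposition at 90 °C, allowing for a 24 nm loss of pore diameter. He should then repeat all three surfaces together, holding the spin, delay, DNA concentration and pulses fixed, and again measure uptake immediately. If alumina is much better, he should adopt it and tune the pulses afterwards. Clumping on spare membranes over the next few hours would support an adhesion problem.

The expectation of a large gain comes from INS-1 cells alone, and support for the fibronectin caution is slight, so he should repeat this on separate days. He should also count cells at 48 hours, since better delivery can bring plasmid toxicity.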